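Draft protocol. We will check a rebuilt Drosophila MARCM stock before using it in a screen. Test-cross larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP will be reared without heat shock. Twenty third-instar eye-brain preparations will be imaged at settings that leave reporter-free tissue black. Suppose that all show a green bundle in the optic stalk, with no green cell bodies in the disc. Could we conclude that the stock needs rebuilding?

Comments. Autofluorescence is the obvious worry, but tissue without the reporter gives no signal at these settings.

More important is that the test demands perfect silence from something merely inhibited. Inhibition often leaves enough activity to see, even when every component is as designed. In yeast, mutations that cripple docking by the kinase Cdc5 in vitro still allow considerable recruitment in cells, possibly through the contacts that remain.

Here, treating all GFP as evidence of defective Gal80 would condemn a working stock, and its replacement would probably fail the same test.

The supposed result is in fact the normal one. Bolwig's nerve, the larval optic nerve, is GFP-positive in this system despite Tub-Gal80, although the reason has not been tested. Revise the acceptance procedure as follows.

1. Image the whole disc, stalk and brain lobe.
2. Confirm that the bundle crosses the disc without cell bodies there and ends in the larval optic neuropil.
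3. Accept repression as normal if only this nerve is labeled, with no green retinal growth cones in the lamina or medulla.
4. Suspect missing Gal80 if the entire photoreceptor field is labeled.
5. If the nerve is absent, check for dissection damage, shallow imaging or a missing driver or reporter.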